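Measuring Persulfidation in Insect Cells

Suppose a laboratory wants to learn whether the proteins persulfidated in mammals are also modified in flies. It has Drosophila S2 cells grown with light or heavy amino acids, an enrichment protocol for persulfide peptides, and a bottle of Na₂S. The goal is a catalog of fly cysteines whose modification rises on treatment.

The usual approach is to add the salt for half an hour and catalog whatever is recovered, which assumes that the treatment worked. Resting cells already supply many enriched peptides, and a short exposure to Na₂S or NaSH may measurably increase almost none. This can happen in an assay where most sites respond to polysulfide or to several hours of a slow-release donor.

Begin instead with two small comparisons: sulfide against vehicle, and Na₂S₄ (200 μM, 30 minutes) against vehicle. Divide each enriched peptide's ratio by the median ratio of non-cysteine peptides in the unenriched input, since centering the eluate would erase a broad rise. If polysulfide alone shifts the distribution, use it to build the catalog of susceptible sites. If both distributions are flat, examine the reagents, enrichment, and normalization.

Experience with sulfide salts varies between laboratories. Exposures of 1 to 24 hours can clearly raise total persulfidation in some mammalian cells, and the cause of the discrepancy has not been tested. Check any flat result in fly cells by measuring total signal in identically treated cultures.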